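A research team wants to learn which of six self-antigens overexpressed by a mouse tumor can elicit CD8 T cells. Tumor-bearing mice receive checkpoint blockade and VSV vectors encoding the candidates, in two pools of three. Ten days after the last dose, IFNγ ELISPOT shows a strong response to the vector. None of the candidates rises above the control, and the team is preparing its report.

**Question 1. Can the report conclude that the six antigens are not immunogenic?**

No. Day 10 falls near the antiviral peak, but a response to an encoded self-antigen can develop over several more weeks. Sharing the dose among three vectors can delay detection further, so a candidate at background now may be positive at day 30. Rare precursors, competition from antiviral T cells, and continued stimulation by the tumor are possible explanations, though none is proven.

**Question 2. How should the deciding experiment be run?**

Above all, base the decision on a harvest about 30 days after the last dose, using a day 10 cohort only for kinetics. Consult survival curves and start treatment early enough for controls to reach the late date. Assign mice to harvests in advance.

Give all candidates the same dose per vector. At each harvest, include an irrelevant-antigen vector group matched for total dose and blockade, plus a blockade-only group. Both are needed because blockade can expand antitumor responses, while vector lacking tumor antigen can suppress them.

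Test purified CD8 cells against the tumor, an unrelated tumor, candidate peptides, and a vector peptide, alongside unstimulated wells. Retain the early plating density at day 30, and add a lower one in case spots become crowded.

**Question 3. How should the results be judged?**

Calculate net spots per million as (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated. Keep candidates that exceed time-matched vector controls, and confirm that the rise is specific to the encoded antigen. Retest pooled negatives individually at full dose, and sample later if counts are borderline but increasing. Report deaths, since survivors tend to respond more strongly and raise late averages. Assess tumor control in a separate experiment.

Day 30 is a starting point with limited evidence behind it, and two harvests cannot locate a peak. Foreign antigens, other vectors, and tumor-free mice need their own time courses.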